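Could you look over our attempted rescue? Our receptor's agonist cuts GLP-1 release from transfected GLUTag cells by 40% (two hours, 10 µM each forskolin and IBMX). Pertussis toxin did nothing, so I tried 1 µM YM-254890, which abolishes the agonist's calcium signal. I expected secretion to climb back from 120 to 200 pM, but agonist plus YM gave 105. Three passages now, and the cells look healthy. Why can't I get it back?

YM may be hiding your rescue. In GLUTag cells it suppresses forskolin/IBMX-stimulated secretion by itself, even at 100 nM, so 200 pM is probably the wrong target. Whether that reflects basal Gq activity or an off-target action is unclear.

First run forskolin/IBMX plus YM without agonist. About 105 pM would mean the agonist's effect has gone, while about 175 would mean the 40% inhibition persists. A heavily suppressed response is hard to interpret, so repeat with 300 nM PMA, whose response YM spares. Confirm that your agonist still inhibits, trying 50 mM KCl if it doesn't. Use the lowest YM dose that blocks your calcium signal, starting around 100 nM, and compare percentage inhibition with and without it.

If inhibition persists, my best bet is Gz, which inhibits adenylyl cyclase but resists pertussis toxin. Knock down Gnaz, confirm by qPCR, and repeat at 48 to 72 hours alongside a nontargeting control. If secretion recovers, knockdown-resistant Gz should restore the inhibition.

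Before that, exclude incomplete toxin treatment: give 100 to 200 ng/mL overnight and check that it relieves inhibition by 100 nM somatostatin. Also exclude an off-target agonist effect, which would persist in empty vector cells and call for a lower dose or an unrelated agonist.

Measure cAMP in parallel at 15 to 30 minutes, including 1 µM forskolin to make inhibition easier to see. A receptor-dependent fall that survives validated toxin treatment points to Gz. If cAMP holds steady, use KCl-evoked secretion to look for inhibition at calcium channels or exocytosis, which Gz could also cause through its beta gamma subunits.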